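An addition looks weak when the base recipe already does its work. Plant nutrient solutions, for example, often include a little nitrate because legumes still form nodules in it. That amount already suppresses transcripts for the nodules' oxygen-binding protein, hiding part of the effect of a larger dose. Seeing the whole effect requires nitrate-free controls.

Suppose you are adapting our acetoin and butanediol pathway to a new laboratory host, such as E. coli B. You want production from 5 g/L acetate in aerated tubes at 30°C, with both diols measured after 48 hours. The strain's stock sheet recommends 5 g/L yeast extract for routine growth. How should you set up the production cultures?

An ingredient accepted for growth can overlap with the one being tested and lift the baseline. Like the nitrate in the plant feed, extract would reach every control, in this case as carbon for diols. E. coli W can grow well with it while making almost no diol from acetate. Suspect this in a new host before dismissing it as a poor converter. Subtracting a control uncovers the problem but leaves it in place, and unlike nodulated plants, these cells may need a substitute supplement. Start from the W recipe and retest it:

1. Choose a derivative lacking ldhA and adhE where possible, even for aerated tubes.
2. Use buffered mineral medium with trace metals and vitamins, and no extract.
3. Add about 0.9 g/L aspartate once, and inoculate washed cells.
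4. Also try zero, half and double that dose, running all four with and without acetate.
5. Adopt the lowest dose that maintains net diol production.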